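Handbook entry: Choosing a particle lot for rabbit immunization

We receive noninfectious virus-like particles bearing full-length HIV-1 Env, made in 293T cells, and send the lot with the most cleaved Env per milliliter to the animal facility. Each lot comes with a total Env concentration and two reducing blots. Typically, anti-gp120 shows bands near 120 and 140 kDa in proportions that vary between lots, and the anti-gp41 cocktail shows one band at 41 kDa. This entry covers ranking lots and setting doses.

1. Provisionally count the 140 kDa band as uncleaved gp160. Precursor can run there and escape a cocktail that stains free gp41 well. Counting it as gp120 could put a poorly cleaved lot first.

2. Before ranking, verify the strain's 2F5 epitope and blot with this membrane-proximal external region antibody at 2 µg/ml. Even weak specific staining of the upper band, sparing the lower, favors precursor. Include Env-free particles to show specificity, and comparably loaded gp160, which must stain for a blank to mean anything.

3. Corroborate the assignment, since the cocktail failure is known from only one clone. Complete PNGase F digestion of denatured, reduced particles should leave anti-gp120 bands near 60 and 90 kDa if precursor is present. Avoid Endo H, which can leave both near 90. GNA lectin (2 µg/ml) should favor the precursor's immature glycans.

4. With the bands assigned, multiply total Env by lower/(lower + upper), using unsaturated, background-subtracted anti-gp120 intensities. Rank and dose on this figure.

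5. Treat close rankings as ties, because transfer, antibody binding and shedding affect the estimate.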